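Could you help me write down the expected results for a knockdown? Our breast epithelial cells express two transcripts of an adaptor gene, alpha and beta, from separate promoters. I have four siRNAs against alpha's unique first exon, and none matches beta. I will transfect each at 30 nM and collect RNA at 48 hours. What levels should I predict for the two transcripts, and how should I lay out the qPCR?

A quick prediction would put beta at 100% throughout, and that is often wrong, even with separate promoters. Predict uneven alpha knockdown, with beta above control for some siRNAs, below it for others, or sometimes unchanged. Beta should generally move less than alpha, leaving a skewed ratio. The evidence is too narrow to supply a numerical range, so your pilot must establish each direction and size.

Transfect the siRNAs separately, alongside a non-targeting control, an independent control transfection and a pool against both transcripts. Assay alpha, beta and a shared region in every sample. Use 2^(−ΔΔCt) to obtain alpha's relative level T and beta's level S, and report both with T/S. The shared region should approximate fT + (1 − f)S, where f is alpha's baseline share.

Do three independent transfections, and believe any beta shift that recurs beyond control variation. An siRNA remains useful if alpha falls both absolutely and relative to beta. If they drop about equally, call it whole-gene knockdown.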